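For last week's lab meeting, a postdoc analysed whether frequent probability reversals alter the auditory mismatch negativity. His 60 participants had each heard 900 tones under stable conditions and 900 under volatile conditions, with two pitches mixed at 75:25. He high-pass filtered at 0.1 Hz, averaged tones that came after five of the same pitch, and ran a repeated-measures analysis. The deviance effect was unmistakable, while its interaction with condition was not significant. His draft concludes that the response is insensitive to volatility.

The conclusion is premature, because his labelling discards about two thirds of the usable deviants. Among N independent tones with probabilities p and q, roughly N(pᵏq + qᵏp) changes follow at least k identical tones. He therefore has about 54 per condition, where a minimum of two would supply about 169.

The strong deviance effect offers little reassurance. Its modulation is smaller and about twice as noisy, and his filter lets slow drift through. Tripling the count would lower measurement error by around 40%.

He should leave preprocessing alone, accept every pitch change after two or more identical tones, and take third tones in runs as standards in both conditions. After verifying the real counts, he should retest, covering central electrodes near 200 ms, and check the result with run lengths matched across conditions.

The revised draft should give estimates and confidence intervals for both rules and say which came first. Support for two comes from a single paradigm, and an effect may still not emerge, but his present analysis could easily have missed one.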